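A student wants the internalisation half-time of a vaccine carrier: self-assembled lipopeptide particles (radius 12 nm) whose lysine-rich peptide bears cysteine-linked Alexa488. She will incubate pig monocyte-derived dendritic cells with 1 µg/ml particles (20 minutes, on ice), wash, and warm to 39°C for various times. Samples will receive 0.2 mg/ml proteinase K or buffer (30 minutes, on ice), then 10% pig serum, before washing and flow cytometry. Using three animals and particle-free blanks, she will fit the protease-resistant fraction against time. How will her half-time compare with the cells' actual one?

Binding on ice loads the cell surface while endocytosis is stopped, and washing leaves a single cohort of particles that starts entering on warming. The buffer sample reports total cell-associated label, and the protease sample reports label protected from digestion. After blank subtraction, their ratio follows uptake. Alexa488 is insensitive to endosomal pH, so it stays bright after entry, and 39°C is normal body temperature for a pig.

The step to think about is whether proteinase K can strip the surface in the cold, since any label left behind would count as internalised. The enzyme is slower on ice, but it has broad specificity, and 0.2 mg/ml for 30 minutes is a generous treatment for the small amount of material remaining after washing. The dye is attached to the peptide, so cleavage can release it even if the lipid stays in the membrane.

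Suppose, though, that tight packing protected 20% of the surface label. The resistant fraction would then start at 0.2, and with complete uptake it would rise to 1. When half the particles had entered, it would read 0.5 + (0.2 × 0.5) = 0.6, which is exactly halfway through that rise. Because every sample receives the same digestion, incomplete stripping raises the baseline without shifting the half-time. To spoil the estimate, stripping would have to fail almost entirely, which would be obvious in unwarmed cells, or surface particles would have to become markedly more resistant during warming, which nothing here suggests.

She should therefore fit the starting value, plateau and rate for each animal, taking the half-time as the midpoint of the rise. Her half-time should be close to the cells' actual one, within the precision allowed by her time points and the variation between animals.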